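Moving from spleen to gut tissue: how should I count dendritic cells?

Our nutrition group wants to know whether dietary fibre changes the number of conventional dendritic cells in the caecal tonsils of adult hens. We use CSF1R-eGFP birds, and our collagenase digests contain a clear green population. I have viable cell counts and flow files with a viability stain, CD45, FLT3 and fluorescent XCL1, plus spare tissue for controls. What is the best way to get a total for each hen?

Draw your FLT3 versus XCL1 plot on all live, single, CD45-positive cells, without selecting the green population first. In spleen, the reporter misses something like one cDC in five, even though those cells have undiminished surface CSF1R. If that also happens in your tissue, a green gate will lower your totals and could confuse altered reporter expression with altered abundance.

Look for a separate FLT3-high, XCL1-binding cluster. Use its lower edge as the FLT3 limit and a fluorescence-minus-one control for XCL1. Exclude dead cells carefully, since they bind XCL1 without needing XCR1. Multiply the cluster's fraction of live singlets by the viable yield of that digest. Afterwards, describe its eGFP against a non-transgenic control, keeping both fractions in the total.

Don't borrow the splenic percentage, which has only slight support and applies to young birds. The gates need revalidating in caecal tonsil too. Use your spare tissue to check that nearly all FLT3-high cells bind XCL1, and that green and non-green candidates are both MHCII-high and negative for KUL01, CD3 and Bu-1.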